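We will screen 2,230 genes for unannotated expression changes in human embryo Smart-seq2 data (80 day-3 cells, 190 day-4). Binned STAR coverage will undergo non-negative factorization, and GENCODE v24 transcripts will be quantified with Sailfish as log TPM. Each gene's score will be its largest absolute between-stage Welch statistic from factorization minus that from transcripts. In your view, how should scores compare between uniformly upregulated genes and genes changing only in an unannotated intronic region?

The subtraction measures how much stage separation the coverage reveals beyond what annotated transcripts already capture. With 80 and 190 cells and similar variances, a shift of one standard deviation gives a Welch statistic of roughly 7.5. A uniformly upregulated gene should produce that signal in both analyses, so it largely cancels. A change confined to an unannotated intronic region appears in the STAR coverage but contributes few reads to annotated transcripts. As a rough illustration, the first gene might score 8 minus 8, and the second 8 minus 2.

Sailfish could distort the baseline by misallocating reads among similar isoforms or paralogues. To erase the contrast, though, it would have to lose most of a strong, gene-wide change in every isoform, or create an equally strong change in unchanged transcripts. Taking the largest transcript statistic makes the first unlikely, and intronic reads with no matching reference sequence offer little route to the second. Changing programs might reorder borderline or repeat-rich genes, but should leave the overall comparison intact.

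Cancellation will also be imperfect because the two methods summarise the data differently. Factorization can split a uniform change among components, while log TPM compresses high values and responds to dropout. Selecting a maximum from several null statistics gives only about 1.5 to 2.5 on either side. I would expect residual differences of a few units, enough to obscure weak intronic changes but generally not well-covered, strong ones.

Genes changing only in an unannotated intronic region should therefore score higher, with clearly positive values when the region has adequate coverage. Uniformly upregulated genes should lie near zero or somewhat below it, even when their upregulation is large. Inspect coverage for the top hits to distinguish a new exon, a retained intron or an independent transcript, since the score does not identify the RNA responsible.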